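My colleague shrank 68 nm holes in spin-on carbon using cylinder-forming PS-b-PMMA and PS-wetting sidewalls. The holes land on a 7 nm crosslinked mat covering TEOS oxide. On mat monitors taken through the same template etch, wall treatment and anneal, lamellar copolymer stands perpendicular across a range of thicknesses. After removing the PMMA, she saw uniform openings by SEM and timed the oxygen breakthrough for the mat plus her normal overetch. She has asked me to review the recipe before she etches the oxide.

The natural first choice is to time the breakthrough for the known underlayer, and that is appropriate here.

That choice fails when PS-wetting walls surround a PMMA-wetting floor, as can happen when a single styrene-rich brush is used on both carbon and TEOS. PMMA blocks then coat the floor, and their PS partners form a plug tens of nanometers thick beneath the cylinder. An etch sized for the underlayer stops inside the plug.

Her copolymer, however, sits on a mat that covers the oxide. Perpendicular lamellae at several thicknesses show that this surface is close to neutral after the full process. The floor therefore lacks the preference that would draw down a separate PMMA layer, and there is no reason to budget for a thick plug. Extra oxygen would consume mask and could widen the holes.

She should go ahead with 7 nm divided by the mat's in-hole etch rate, plus her normal overetch. She can then run the fluorocarbon etch, strip the mask, and inspect hole opening and diameter as usual.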